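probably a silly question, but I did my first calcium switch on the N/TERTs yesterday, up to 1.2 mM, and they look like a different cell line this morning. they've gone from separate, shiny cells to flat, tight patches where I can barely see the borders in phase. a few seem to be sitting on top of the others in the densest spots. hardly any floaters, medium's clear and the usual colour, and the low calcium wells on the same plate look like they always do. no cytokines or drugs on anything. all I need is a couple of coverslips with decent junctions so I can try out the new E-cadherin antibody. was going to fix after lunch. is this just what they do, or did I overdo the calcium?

This is just what they do, and you haven't overdone it. 1.2 mM is a standard switch concentration. Calcium lets E-cadherin bind between neighbours, so the cells flatten and pull into tight patches whose borders are hard to see in phase. The few on top are most likely starting to differentiate and stratify. About a day is a good time to see junctions, so go ahead and fix after lunch.

1. Take a low calcium coverslip too, if you have one. It should show much weaker border staining, which makes a useful comparison for a new antibody.
2. Rinse once, gently, in PBS containing calcium and magnesium, or go straight into fixative. Sitting in calcium-free PBS starts to loosen the junctions.
3. Fix in 4% paraformaldehyde for 10 to 15 minutes at room temperature, then wash three times in PBS. If the datasheet prefers methanol, use 5 to 10 minutes at minus 20 °C and skip the Triton below.
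4. Permeabilise in 0.1 to 0.2% Triton X-100 for 5 to 10 minutes, and block in 3% BSA for 30 to 60 minutes.
5. Use the primary at the suggested dilution, or try 1:100 and 1:400, for an hour at room temperature or overnight at 4 °C. Leave it off a spare coverslip to check background.
6. Wash three times, add secondary at about 1:500 with DAPI for an hour in the dark, then wash and mount.

You're looking for a chicken wire pattern along the contacts, with little at the free edges of each patch. Some borders may still look like zippers at this stage, which is fine. Image the flat, single-layered areas, since the piled-up spots blur the outlines. If staining is weak, try the other fixative before blaming the antibody. If the afternoon gets away from you, paraformaldehyde-fixed coverslips will keep for a week in PBS in the fridge.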